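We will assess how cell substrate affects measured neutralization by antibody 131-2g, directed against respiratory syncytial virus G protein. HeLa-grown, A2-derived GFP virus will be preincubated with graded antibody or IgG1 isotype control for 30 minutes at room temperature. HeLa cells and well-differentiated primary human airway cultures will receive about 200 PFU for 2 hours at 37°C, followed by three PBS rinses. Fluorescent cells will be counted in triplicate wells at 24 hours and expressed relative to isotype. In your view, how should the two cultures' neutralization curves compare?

The important detail is where 131-2g binds. It recognizes the central conserved region of G and interferes with the nearby CX3C motif's interaction with CX3CR1, which contributes to attachment on ciliated airway cells. On HeLa cells, the virus attaches mainly through heparan sulfate, using a separate heparin-binding region that the antibody leaves largely available. The apical surface of differentiated airway cultures has little accessible heparan sulfate, so that route cannot readily compensate there. Growing the stock in HeLa cells suits the comparison because it preserves mostly full-length G.

It is reasonable to ask whether an A2-derived virus could give a pattern peculiar to laboratory adaptation. To change the interpretation, patient isolates would need to differ substantially at the epitope or attach to airway cells by another route. The targeted region is well conserved, however, and the difference in available receptors belongs to the cells. Isolates might differ in exact potency, but your question concerns cell substrate, and the same stock goes onto both cultures. Strain choice therefore does not undermine the comparison.

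The rest of the design fits the question. Expressing counts relative to isotype within each culture accounts for their different susceptibility, and counting at 24 hours mainly captures initial infection, before much secondary spread. With no added complement, the assay should chiefly reflect blocked attachment.

I expect the curves to separate clearly. On HeLa cells, infection should stay near the isotype level across the dilution series, with little or no neutralization and probably no measurable 50% endpoint. On airway cultures, the number of fluorescent cells should fall with increasing antibody, reaching a small fraction of the control at high concentrations, though perhaps not zero. The same antibody will thus appear essentially non-neutralizing on HeLa cells and strongly neutralizing on airway epithelium.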